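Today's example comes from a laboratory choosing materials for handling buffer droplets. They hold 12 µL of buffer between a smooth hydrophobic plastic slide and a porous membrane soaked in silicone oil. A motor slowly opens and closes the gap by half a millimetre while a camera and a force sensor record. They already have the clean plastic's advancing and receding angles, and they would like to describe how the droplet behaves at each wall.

You might give the plastic its clean angles, or decide that stray oil makes it slippery. Either choice can badly underestimate its angle range. Oil can cloak the droplet and travel across. The membrane retains a continuous film, but a plain solid may be only partly wetted, so the oil gathers into a ridge that pins the contact line.

Since the membrane end slides easily, it does nearly all the moving at an almost constant angle. The solid end responds by changing its angle, which falls on stretching and rises on compression. Be ready for roughly twice the dry range, in a sloping loop with no plateaus.

How do you find out? First, pump a sessile drop up and down on the plastic, before and after oil reaches it. A wider range indicates ridge pinning. Estimate the oil's own contact angle too.

Second, and this matters most, track angle and radius separately at both walls. Dye the oil to confirm transfer, because the ridge may be invisible. Record which plate is uppermost, since an infused plate on top can increase force hysteresis, probably by helping oil across.

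Third, measure the cloaked tension γ by pendant drop. It can be about a quarter below the clean value.

Fourth, if you simulate, put small ridges at both walls. At each height, solve γ cos θ = γog cos θog − γod cos θod for θod. Here θ is the apparent angle, og means oil–gas, od means oil–drop, and oil angles are measured through the oil at the plate. Setting both to zero assumes complete lubrication.

Finally, compare the sensor with F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using the contact radius R and signed principal curvature radii at that plate.

The ridge explanation rests on indirect evidence from a narrow range of materials. Fast motion, or a plastic that sustains a continuous oil film, may behave differently, so do run that first test.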